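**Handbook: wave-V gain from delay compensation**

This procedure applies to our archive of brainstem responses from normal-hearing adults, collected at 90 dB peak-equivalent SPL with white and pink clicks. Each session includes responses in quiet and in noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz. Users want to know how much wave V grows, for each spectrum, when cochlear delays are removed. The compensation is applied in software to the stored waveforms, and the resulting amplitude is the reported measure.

1. Confirm where the compensation happens. When a loud chirp is played into the ear, basal responses shrink, probably because low- and high-frequency drives reach the same place at different times. Pink spectra worsen this. Here the ear received only clicks, and shifting stored waveforms cannot alter what happened in the cochlea. Ordinary shifting and summing is therefore correct, with no allowance for basal loss.
2. Subtract successive masking conditions for each spectrum. This separates the response into bands that can be moved independently.
3. Find the wave-V latency in each band, using half of the trials. Reserving the remainder prevents chance alignment of noise from inflating the result.
4. Shift the bands from the reserved trials to a common latency and add them. This removes the cancellation caused by differing delays.
5. Calculate 100 × (aligned − unaligned)/unaligned from the wave-V amplitudes of those same trials, so that timing is the only difference. Bootstrap over listeners to obtain an interval, and report the value as the gain from offline alignment.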